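Chromatin immunoprecipitation is meant to tell us where a protein sits on DNA. You crosslink it in place and fish it out with an antibody. But it can miss sites near transcription starts, possibly because other machinery gets in the way. A second version of the method tends to miss those sites too, and the false negative looks confirmed.

Agreement is worth little when the second test could hardly have escaped the first one's weakness. Now try a prediction.

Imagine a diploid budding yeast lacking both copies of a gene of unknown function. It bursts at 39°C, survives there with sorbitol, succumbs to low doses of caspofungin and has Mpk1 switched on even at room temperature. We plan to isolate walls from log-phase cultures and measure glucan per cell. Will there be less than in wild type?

Many of you will say yes, three times over. But as with those two binding maps, the evidence has a common blind spot. None of these traits separates a feeble wall from one under too much load. Yeast that cannot release glycerol build up turgor and reinforce the wall. Sorbitol offsets the pressure, caspofungin blocks the reinforcement, and Mpk1 signals the strain. So there may be no shortage of glucan, and you could be searching the wrong pathway.

Before calling this a wall biogenesis gene, time the cells' lysis in water with Zymolyase 20T at 150 µg/ml, including wild-type and no-enzyme controls. Measure glycerol inside unstressed cells. Then remove GPD1 and GPD2, since losing just one may not suffice. Quick lysis, ordinary glycerol and no rescue favour a defective wall. Slow lysis, abundant glycerol and rescue favour excess turgor.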